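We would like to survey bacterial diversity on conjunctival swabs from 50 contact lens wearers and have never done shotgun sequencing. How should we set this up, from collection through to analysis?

I would use 16S amplicon sequencing for this survey. Conjunctival swabs carry very few bacteria, so shotgun reads are typically well over 90% human. Shotgun is worth the expense if you need species identification, fungi or DNA viruses, but pilot it first.

1. Plan recruitment with ethics approval, recording lens type, wearing hours, overnight use and eye drops. Exclude recent antibiotic users, and add matched non-wearers if you want to test the effect of lenses.

2. Collect at a consistent time after lens removal, passing a saline-moistened flocked swab along the lower fornix three times and avoiding lids and lashes. Pool both eyes for yield, place in DNA/RNA Shield and store at -80°C.

3. Include an air swab per session, two blanks per extraction batch, PCR blanks and a diluted mock community. Sequence them all, because reagent contaminants can outnumber the real bacteria.

4. Extract with bead beating, using one lot of a low-input kit such as ZymoBIOMICS DNA Microprep. Randomise sample order and elute in 20 µl.

5. Pilot ten people, comparing swabs with blanks by 16S qPCR, since Qubit mostly measures human DNA. If they overlap, improve collection before continuing.

6. Amplify V3-V4 for 30 to 35 cycles and sequence at 2 × 300 bp, aiming for 50,000 pairs each. For shotgun, request low-input libraries and 20 to 40 million 2 × 150 bp pairs, proceeding only if species counts level off. Host depletion risks losing what little DNA you have.

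7. Analyse 16S with DADA2 and SILVA, discarding human and mitochondrial sequences. For shotgun, use fastp, Hostile for human removal, then Kraken2 and Bracken. Screen either against your blanks with decontam. Stricter human filtering may remove rare species calls, real or false, so filter all shotgun samples identically and check that your conclusions hold under both default and stricter settings.

8. Compare richness and Shannon diversity at equal bacterial depth, and composition by Bray-Curtis distances and PERMANOVA.

Expect sparse communities featuring Corynebacterium, Staphylococcus and Cutibacterium. Avoid deleting Pseudomonas just because it appears on contaminant lists, as lens wearers can really carry it.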